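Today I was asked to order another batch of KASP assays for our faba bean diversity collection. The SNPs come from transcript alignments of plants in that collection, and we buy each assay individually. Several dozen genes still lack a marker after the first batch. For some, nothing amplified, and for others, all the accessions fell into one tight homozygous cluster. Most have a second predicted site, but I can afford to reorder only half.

A blank reaction often arises when a primer crosses an exon junction or covers a variant, whereas a single cluster often means that misleading reads created the prediction. Moving along the contig escapes the primer problem, but those reads may underlie the next site too. I will therefore reorder the genes that did not amplify first, using fresh primer sites. I expect them to perform like untested genes, and the single-cluster genes to yield about two-thirds as much. That ratio is uncertain for KASP, so I will track markers per assay for each group.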